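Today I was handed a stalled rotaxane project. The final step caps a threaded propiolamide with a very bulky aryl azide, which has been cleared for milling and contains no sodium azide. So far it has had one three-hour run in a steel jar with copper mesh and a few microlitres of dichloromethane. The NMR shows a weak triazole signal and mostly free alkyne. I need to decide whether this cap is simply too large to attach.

I cannot blame the cap yet. Short milling without a reductant can understate what mesh delivers severalfold, odd as it feels to add one to a metal. I will rerun with one equivalent of sodium ascorbate at 30 Hz, alongside a jar without it, and integrate against an internal NMR standard at 3, 6 and 8 h. While product keeps accumulating, I will keep milling. Etched mesh would hint at activation. Precedent is thin, so those two curves must settle whether it helps my system before I redesign anything.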